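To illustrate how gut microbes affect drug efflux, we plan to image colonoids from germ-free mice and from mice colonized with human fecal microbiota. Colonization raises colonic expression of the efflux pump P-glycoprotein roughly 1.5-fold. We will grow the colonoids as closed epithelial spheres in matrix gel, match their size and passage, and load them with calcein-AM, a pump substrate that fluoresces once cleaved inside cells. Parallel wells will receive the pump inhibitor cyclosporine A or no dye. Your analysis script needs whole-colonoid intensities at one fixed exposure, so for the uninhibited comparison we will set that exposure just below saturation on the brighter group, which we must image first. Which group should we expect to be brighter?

In a flat culture, more P-glycoprotein means less calcein, because the pump returns the uncleaved ester to the medium. That would make the germ-free group brighter. In colonoids grown in gel, however, the apical surface faces inward. Dye enters from the outer, basal side, and the pump sends it into a sealed lumen, which is still part of the object being measured.

What happens to it there? The ester is dark and can diffuse back into cells, so in a clean lumen pumping would mostly delay cleavage and leave the groups similar. But colonoids continually shed dying cells inward, and these release esterases. Ester cleaved in the lumen becomes charged calcein, which cannot readily cross membranes or tight junctions. Meanwhile, the bath keeps supplying fresh dye. Stronger pumping should therefore dim the cells somewhat while feeding a second trap, and a whole-colonoid measurement adds the two together. By keeping cellular ester low, it also sustains inward diffusion, so the total could rise.

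I wonder next whether the expression difference survives culture, since the microbes are gone and the epithelium keeps renewing. Some may persist epigenetically, but a 1.5-fold difference could easily fade. That would shrink the contrast without favoring the germ-free group. Lumen volume could also affect the signal, though matching size and passage limits that, and the undyed wells account for autofluorescent debris. Cyclosporine will test pump dependence, but it cannot recover pixels that were saturated because the exposure was set on the wrong group.

My forecast is that the colonized group will be brighter, with the extra signal in the lumen, so I would image it first. I hold this with only modest confidence, because it depends on luminal cleavage and retained expression, and a near tie is quite possible. Since clipping is irreversible, I would preview a spare well from each group at the intended loading time before locking the exposure just below saturation on the brightest colonoids.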